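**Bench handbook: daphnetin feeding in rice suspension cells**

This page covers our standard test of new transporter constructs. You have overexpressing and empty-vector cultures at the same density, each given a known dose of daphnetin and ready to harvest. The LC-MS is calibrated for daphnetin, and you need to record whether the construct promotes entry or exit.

1. Filter, then freeze cells and medium immediately, because direction depends on both.
2. Quantify daphnetin and its glycosides in each, using appropriate standards. An exporter can raise free intracellular daphnetin while depleting the larger glycoside store, so the parent alone can point the wrong way.
3. Sum the moles in cells (C) and medium (M). Check C + M against the dose, since uneven losses resemble transport.
4. Compare C/(C + M) with controls, because it counts every form. A lower value with more outside supports net export, and the reverse supports import.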